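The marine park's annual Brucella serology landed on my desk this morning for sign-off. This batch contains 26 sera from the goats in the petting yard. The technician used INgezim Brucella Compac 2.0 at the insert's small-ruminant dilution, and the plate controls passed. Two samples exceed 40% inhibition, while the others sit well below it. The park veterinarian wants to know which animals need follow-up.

Is there any reason to doubt those two? This kit overcalls when livestock dilutions are carried over to dolphins, whose concentrated serum probably hinders the kit's antibody nonspecifically. These tubes came from goats, however, and goats are among the species for which the dilution and cut-off were established. I have no reason to dilute further, and doing so could lose a real reactor.

I will read the plate as the insert directs, report two seropositive and 24 seronegative animals, and refer the two for the usual confirmatory testing and notification.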